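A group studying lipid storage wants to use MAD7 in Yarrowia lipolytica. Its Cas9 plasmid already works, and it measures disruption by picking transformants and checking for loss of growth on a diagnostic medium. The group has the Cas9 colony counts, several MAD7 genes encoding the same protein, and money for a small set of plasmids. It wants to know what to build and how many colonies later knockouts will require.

A colony scores as disrupted only if the nuclease is made, enters the nucleus and cuts, and the cell survives with an inactivating repair. Coding sequence influences production, while the nuclear localization signal (NLS) directs entry. Since a signal's performance depends on its cargo, success with Cas9 cannot certify it for MAD7. In Komagataella phaffii, keeping SV40 instead of the native Set7 signal can cost about tenfold.

Production and entry together set the nuclear dose, so they cannot safely be optimized separately. Nor is recoding a sure gain: in K. phaffii, host optimization can eliminate editing and depress transformant yield. Toxicity is a possible but untested cause. The procedure follows from these points.

1. Build a reading frame with a start codon, human-codon MAD7, one C-terminal NLS and a stop codon.
2. Cross SV40, Set7 and a Yarrowia candidate with several coding sequences under one promoter. This matters most. Support for Set7 is narrow even in its own host, so the ranking must be measured afresh.
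3. Cutting also needs a functional guide, so try at least two, shared across constructs. Borrow the K. phaffii starting design of 21-nucleotide spacers, adjacent motifs beginning with three thymines, and the developer's E. coli scaffold between ribozymes.
4. Score 40–70 random transformants per construct, and estimate p as the number disrupted divided by the number scored. Record total yield too, because p describes only survivors. Where SV40 performs badly, replace it before recoding.
5. Remeasure the best pairing at other loci, since p depends on the target. Cas9 remains the routine choice where licensing and sites permit.
6. The chance that n independent colonies all lack a disruption is (1−p)^n. Setting this to 0.05 gives n = ln(0.05)/ln(1−p), rounded up. Thus p = 0.05 requires 59 colonies, while p = 0.5 requires five.
7. Sequence the candidates, because repair can preserve the reading frame.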